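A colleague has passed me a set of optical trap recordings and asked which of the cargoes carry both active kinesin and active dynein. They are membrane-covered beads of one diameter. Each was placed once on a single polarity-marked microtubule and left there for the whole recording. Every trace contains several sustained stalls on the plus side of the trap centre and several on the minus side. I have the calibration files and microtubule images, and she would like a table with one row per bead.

My first thought is whether one placement is enough. It falls short when a bead stalls over and over in one direction and someone concludes that the other motor is missing. Only a small patch can reach the microtubule, and the bead probably turns very little while motors are engaged, so an opposing motor can go unseen. Such a bead has to be lifted, allowed to tumble with the trap off, and tested again.

These traces, however, all have stalls on both sides. Each motor type has already shown itself, and I am making no claim of absence. Another orientation could not undo a pull that has been recorded, so retesting would change no row of the table. I'll score the files in the ordinary way.

First, I'll read the plus end from each microtubule image and match it to the sign of the detector axis, so that I attribute the pulls to the right motors.

Second, I'll find the trap centre from stretches where the bead is unbound, project the displacement onto the microtubule axis, and multiply by the calibrated stiffness to get force.

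Third, I'll apply one stall definition throughout. The bead must move away from the centre and hold a plateau well above the baseline noise. A snap back toward the centre is a detachment and does not count as an opposing pull.

Fourth, I'll enter the bead identifier, diameter, and numbers of plus-end and minus-end stalls. Clear stalls in each direction earn the label "both", which every bead in this set has by the look of the traces.

Finally, I'll report the total with beads as the unit. I'll note that the stall counts describe activity during the recording and do not give the number of motors on the whole surface. She can have the table without any more microscope time.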